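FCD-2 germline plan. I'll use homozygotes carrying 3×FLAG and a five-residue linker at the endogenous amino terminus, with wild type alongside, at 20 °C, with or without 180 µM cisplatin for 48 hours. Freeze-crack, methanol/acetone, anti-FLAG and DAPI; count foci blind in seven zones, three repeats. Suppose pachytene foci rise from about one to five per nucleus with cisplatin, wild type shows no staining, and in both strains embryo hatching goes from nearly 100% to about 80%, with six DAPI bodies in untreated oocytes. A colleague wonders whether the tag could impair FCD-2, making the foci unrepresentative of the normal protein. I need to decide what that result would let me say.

I could say that FCD-2 forms foci in pachytene nuclei and that these increase about fivefold after cisplatin, consistent with recruitment to sites of DNA damage. It would be reasonable to take the tagged protein as representative of normal FCD-2.

My colleague's concern would matter if the tag compromised the protein's repair function. These animals are homozygous, so there is no untagged copy to cover a defect. Loss of FCD-2 sensitises worms to crosslinking agents, and a substantially impaired protein should therefore give poorer hatching than wild type after cisplatin. Instead, both strains fall to about 80%. The dose is enough to challenge repair and leaves plenty of room to see greater sensitivity, yet the tagged strain copes equally well.

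Normal untreated hatching and six DAPI bodies also show that the tag does not disrupt bivalent formation or fertility, although the cisplatin comparison is the stronger evidence, because FCD-2 is largely dispensable for ordinary crossing over. The tag is small, and expression from the endogenous locus avoids transgene overexpression. The absence of staining in wild type shows that the foci depend on the tagged protein, while blind counting protects the treatment comparison.

I will go ahead with this strain, report foci per nucleus by zone across the three repeats, and present the hatching data alongside as evidence that the tagged protein is functional.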